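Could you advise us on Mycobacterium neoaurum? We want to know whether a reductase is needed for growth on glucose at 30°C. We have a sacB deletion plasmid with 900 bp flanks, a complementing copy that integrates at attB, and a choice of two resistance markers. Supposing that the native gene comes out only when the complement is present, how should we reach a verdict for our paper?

So far, your only way of seeing that a cell can grow would be to get it through an isolation procedure. Such indirect tests lose positives at the intervening steps. Young brain organoids make the hormone T3, for example, but can seem inactive when only their medium is sampled, possibly because the hormone is trapped or degraded before it gets out.

Your null would have to emerge by recombination, persist among wild-type cells and get through sucrose selection. If the complement merely helps with that journey, you would wrongly declare the reductase indispensable. In M. smegmatis, a deletion obtained only with a second copy can grow almost normally once that copy is gone. In your species this is a suspicion to test.

Base the verdict on removing the complement, since failure to isolate a mutant doesn't show that it cannot grow. Transform the deleted strain with an empty attB vector carrying your other marker, and separately with the same amount of a gene-bearing version. Select only the incoming marker, on glucose at 30°C, and verify loss of the resident copy. Comparable numbers of true swaps would show dispensability, while swaps with the gene alone would support essentiality. If neither vector exchanges in your organism, turn to regulated depletion.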